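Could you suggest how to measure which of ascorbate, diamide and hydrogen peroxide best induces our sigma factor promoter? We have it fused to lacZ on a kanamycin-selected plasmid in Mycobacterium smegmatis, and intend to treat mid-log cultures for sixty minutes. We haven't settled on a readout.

Your treatments will reach the reporter as well as the promoter, and anything that handicaps a reporter makes the response look small. Similarly, spinally injured mice lacking alpha-synuclein can walk poorly despite better nerve fibre survival, probably for want of dopamine drive. If working LacZ is your walking score, a strong but damaging inducer could be dismissed.

Oxidants can diminish β-galactosidase activity, probably by inactivation, each to its own extent. Viability, solvent and promoterless controls won't tell you. Compare yours by quantitative RT-PCR, with three independent cultures, a steady reference and controls lacking reverse transcriptase. Use enzyme activity only after showing that each dose spares ready-made LacZ in extract for sixty minutes, and doesn't lower a constitutive fusion's activity relative to its mRNA.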